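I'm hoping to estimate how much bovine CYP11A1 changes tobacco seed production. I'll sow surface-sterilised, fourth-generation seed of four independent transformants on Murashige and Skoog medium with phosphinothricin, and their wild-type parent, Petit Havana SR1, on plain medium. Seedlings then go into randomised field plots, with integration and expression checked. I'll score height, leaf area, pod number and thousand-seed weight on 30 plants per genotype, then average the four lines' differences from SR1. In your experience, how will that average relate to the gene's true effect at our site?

Adult size and pod production reflect months of growth, so they respond to anything that persistently distinguishes the transformants from SR1. The useful question is what four lines would show if CYP11A1 did nothing.

Insertion damage and tissue-culture variation could shift individual lines. However, these changes are largely specific to each event, and transient culture effects should have faded by the fourth generation. Heritable defects may remain, but would more probably produce scatter or one poor line than a substantial shift shared by all four.

The marker and phosphinothricin exposure are shared, so averaging cannot remove them. Resistant seedlings, though, inactivate the herbicide by acetylation, and the marker ordinarily has little growth cost. A small seedling setback would have to survive transplanting and a season of herbicide-free growth. With healthy, comparable transplants, a rough expectation is a residual difference of a few percent, important only if the gene's effect is equally small. An inactive gene should therefore leave the lines near SR1, or slightly below it.

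Finally, pod number and thousand-seed weight omit seeds per pod, which could offset or amplify a change in either. Weighing total seed per plant would turn these components into a direct yield measurement.

The four-line average should be a reasonable estimate of the gene's effect on the scored traits at that site and season, without major bias from transformation or selection. Its uncertainty depends on agreement among the four lines and on their shared SR1 mean. Null segregants or empty-vector lines would chiefly matter if the difference proved small or depended on one line.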